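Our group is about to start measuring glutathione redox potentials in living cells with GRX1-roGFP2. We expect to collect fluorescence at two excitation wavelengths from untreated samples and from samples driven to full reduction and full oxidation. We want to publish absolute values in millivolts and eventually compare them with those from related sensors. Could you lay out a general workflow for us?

Most workflows insert −280 mV into the Nernst equation, which assumes that the fusion shares the midpoint of free roGFP2. In purified form it titrates approximately 10 mV more negative. Your potentials may thus come out about 10 mV too oxidizing, although it remains open whether the shift applies in cells or comes from the titration itself. For your purposes, measure your construct's midpoint.

1. Set up the titration. Give purified free and fused proteins 2–3 hours, side by side, in degassed buffer at pH 7.0 and 25 °C. Vary the DTT ratio, taking the potential as −323 + 12.85 ln([oxidized]/[reduced]) mV.
2. Find the oxidized fraction. With R as the 390/480 nm excitation ratio, OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. Each protein needs its own endpoint ratios and its own k, the 480 nm intensity when oxidized divided by that when reduced.
3. Extract the midpoint E°′ by fitting E = E°′ + 12.85 ln[OxD/(1 − OxD)].
4. Test the assay. Rigorously exclude oxygen and titrate both proteins in triplicate from both redox states. Take readings at 3 hours and beyond, and repeat at fourfold buffer concentration with identical ratios. Resolve any sensitivity to these conditions before continuing.
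5. Choose the value. When stable midpoints coincide, use the common one. When they stay further apart than the scatter, take the fusion's.
6. Calibrate the cells separately. In Arabidopsis roots, 10 mM DTT and 25 mM H₂O₂ give workable endpoints, so confirm saturation in other material.
7. Convert with the same equations, then subtract 59.16 × (pH − 7) mV. Bring in a sensor of overlapping range near the edges of 10–90% oxidation.

Differences within one construct at one pH need none of this titration, since the midpoint cancels. For absolute values, publish your midpoint and pH. If you have no way to titrate, adopt −290 mV and widen the uncertainty by about 10 mV.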